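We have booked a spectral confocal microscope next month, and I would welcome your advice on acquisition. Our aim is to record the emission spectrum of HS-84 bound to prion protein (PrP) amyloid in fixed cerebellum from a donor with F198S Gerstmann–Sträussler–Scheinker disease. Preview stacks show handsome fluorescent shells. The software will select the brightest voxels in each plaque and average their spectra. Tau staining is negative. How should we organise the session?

Establish what those shells are before collecting spectra. In this variant and region, both HS-84 and pFTAA can leave the PrP core nonfluorescent while labelling material around it. Your software could therefore return a clean spectrum of dye bound to amyloid-β (Aβ). Negative tau staining does not make the signal PrP.

1. Prepare serial sections with thioflavin S, HS-84, a mid-region PrP antibody and an Aβ antibody. Omit formic acid retrieval for the dyes.
2. Stain tissue known to bind HS-84 alongside them, so that darkness is interpretable.
3. Define cores by thioflavin S and PrP positivity, and transfer those positions to the HS-84 stacks. This matters most, because selection by brightness would skip unlit cores.
4. Record core and shell separately. Expect cores around 30 µm wide within plaques several times wider.
5. Double label for Aβ. Its assignment to the shell rests only on similar staining patterns.

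If confirmed cores remain at background, report them as amyloid that HS-84 fails to label, with no measurable dye spectrum. Show them with thioflavin S, and describe shell spectra as peripheral signal.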